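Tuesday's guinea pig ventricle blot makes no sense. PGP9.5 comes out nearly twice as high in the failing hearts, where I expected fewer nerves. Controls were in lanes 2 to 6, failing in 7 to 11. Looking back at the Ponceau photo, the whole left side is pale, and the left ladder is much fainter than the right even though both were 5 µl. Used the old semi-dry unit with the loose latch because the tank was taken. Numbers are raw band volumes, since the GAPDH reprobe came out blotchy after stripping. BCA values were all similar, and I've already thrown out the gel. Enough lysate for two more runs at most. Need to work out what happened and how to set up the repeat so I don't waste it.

My best bet is uneven transfer from the loose latch. Equal ladder volumes should look alike regardless of my lysates, so the faint left ladder and pale Ponceau point to poor contact on that side. All my controls were there, which could explain the whole difference. Unequal loading is less likely given the BCA values, and wouldn't explain the ladder.

I can check for free by dividing each band by its lane's Ponceau signal and plotting against lane number. If the difference shrinks, or the raw signal climbs across lanes within each group, that supports transfer. Either way, I won't use Tuesday's numbers or the blotchy GAPDH.

Even a clean PGP9.5 blot won't measure nerves, though, because myocytes make this protein (UCHL1) too. They appear to supply most of it in healthy mouse ventricle, although the guinea pig share is uncertain. I'll therefore add tyrosine hydroxylase (TH) to the first repeat.

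For the repeat, I'll do the following:

1. I'll book the tank and rehearse with expendable lysate across the gel, including a 5, 10, 20 and 40 µg series of comparable ventricle, if available, to check linearity for both antibodies.
2. I'll alternate control and failing samples on a 12% gel, with equal ladders at both ends. About 20 µg per lane is reasonable unless the pilot says otherwise.
3. Since PGP9.5 is only about 25 kDa, I'll use a 0.2 µm membrane and transfer at 100 V for about 60 minutes in cold Towbin buffer with 20% methanol, with a snug, well-rolled sandwich.
4. Before blocking, I'll image the Ponceau and stain the gel with Coomassie to reveal anything left behind. I'll only add antibody if the transfer is even, cutting the membrane near 40 kDa to probe TH (about 60 kDa) above and PGP9.5 below.
5. I'll normalize unsaturated bands to whole-lane total protein and skip stripping. GAPDH can change in heart failure anyway.

The remaining lysate stays frozen for one confirmation in a different lane order. If the increase disappears, it was technical. If it survives an even transfer, it may be real without meaning more nerves, because stressed myocytes, and possibly fibroblasts, can make more PGP9.5. In either case, I'll report PGP9.5 as total myocardial UCHL1 and TH as sympathetic marker abundance, since TH per fiber can change. For nerve density, I'll co-stain sections for both with a myocyte marker and count only fibers outside myocytes.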